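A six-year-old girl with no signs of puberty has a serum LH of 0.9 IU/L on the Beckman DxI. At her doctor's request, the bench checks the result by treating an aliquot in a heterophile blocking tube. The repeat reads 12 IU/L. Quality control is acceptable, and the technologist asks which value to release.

Do not release 12 IU/L as corrected LH. The tube itself can inflate results on this assay, possibly through its mouse antibodies. Most sera change little, but a sizable minority rise 2- to 40-fold.

Send treated and untreated portions for testing on a Roche Cobas. If those two agree, attribute the Beckman jump to a probable tube artifact. Then judge the original result against untreated Roche LH, allowing for the usual platform bias. Investigate any remaining disagreement, because a rise after blocking does not exclude interference in the original serum.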